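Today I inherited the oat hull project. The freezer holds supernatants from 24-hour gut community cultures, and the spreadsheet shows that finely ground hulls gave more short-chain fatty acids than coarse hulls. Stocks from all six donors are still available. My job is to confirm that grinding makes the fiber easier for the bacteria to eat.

Repeating those cultures would leave feeding and physical effects tangled together. Even inert particles can nudge acid output upward, and smaller ones do more. I'll run size-matched, washed beads at 0, 20, 100 and 500 mg per 2 mL with each donor. Crucially, I'll feed all these tubes equally, since unfed cultures would reveal little. I can use 5% glucose, which need not erase the effect by 24 hours. Other groups get mixed results, so I'll see whether ours respond, then roughly compare bead and hull size differences at similar surface area.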